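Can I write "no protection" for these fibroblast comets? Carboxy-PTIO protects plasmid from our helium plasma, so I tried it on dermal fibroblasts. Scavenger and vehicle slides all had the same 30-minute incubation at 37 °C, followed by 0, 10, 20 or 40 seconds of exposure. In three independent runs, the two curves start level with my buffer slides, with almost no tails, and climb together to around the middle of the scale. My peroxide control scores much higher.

Yes, that wording fits your data.

An apparent lack of protection is misleading when the scavenger has damaged the cells on its own. This can happen with carboxy-PTIO in lymphocytes, where the score may sit near 60% before exposure and go no higher with plasma, even though the compound protects plasmid. Results elsewhere are mixed, with no sign of harm in some cells and assays, so it has to be checked in the cells being used.

Your zero-exposure slides are that check. Fibroblasts given the full incubation with carboxy-PTIO looked like those in buffer, so reagent damage is not hiding anything. Your peroxide slides also show that the assay had room to register more damage. Carry on in the normal way.

1. Present the raw scores against time, showing the three runs and keeping the zero points visible.

2. Within each run, subtract each series' own zero value from its exposed values. Protection is 1 − (scavenger increase)/(vehicle increase), which will be near zero for overlapping curves.

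3. Give a confidence interval using runs as the replicates. This tells readers how large an effect you could have missed. Expect the shortest exposure to be noisiest, since its denominator is small.

4. Look into the ordinary explanations. The compound may not reach the relevant part of the cell, it may be used up during exposure, or nitric oxide may contribute little to these breaks. If you try a higher concentration or longer loading, keep a zero point for that new condition.

5. Before choosing among those explanations, use an unrelated nitric oxide scavenger or measure whether nitric oxide was actually removed. Few scavengers have just one target.

For now, you can state that carboxy-PTIO protected plasmid but gave no detectable protection in fibroblasts under conditions that left their background damage unchanged.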